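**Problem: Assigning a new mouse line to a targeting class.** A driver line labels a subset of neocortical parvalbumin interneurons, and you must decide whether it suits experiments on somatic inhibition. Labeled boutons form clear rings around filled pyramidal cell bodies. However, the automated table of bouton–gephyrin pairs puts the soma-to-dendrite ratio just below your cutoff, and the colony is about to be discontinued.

**Likely cause:** Such tables arise when software keeps only boutons with a gephyrin partner. About nine in ten dendritic parvalbumin synapses pass, but only around two-thirds to four-fifths of somatic ones do. The ratio can fall by as much as a quarter, enough to misclassify a line. Rings alone settle nothing, because their boutons may innervate neighbors.

**Fix:** Stain fresh sections for synapsin and GABA-A receptor α1. Regardless of gephyrin, keep labeled, synapsin-containing boutons that contact the cell and face its surface α1, starting with a 3D edge separation of 0.15 µm or less. Test several thresholds relative to background.

**Verify:** The pass rates above are thinly supported, and α1 may have gaps too. Establish somatic and dendritic sensitivity separately against synapses identified another way, ideally ultrastructurally. Estimate random pairings by misaligning the receptor channel, deduct them, and divide each count by its sensitivity. Reapply your cutoff to the corrected ratio, listing total and confirmed contacts per cell and compartment. Confirm inhibition by recording, since the function of gephyrin-negative synapses remains untested.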